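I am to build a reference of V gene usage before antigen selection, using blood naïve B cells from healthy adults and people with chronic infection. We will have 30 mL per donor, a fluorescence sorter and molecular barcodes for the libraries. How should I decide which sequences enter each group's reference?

A baseline inherits the mistakes of whatever label defines it. If already selected members enter unevenly, the groups seem to have started from different places. Memory clones within my IgD+ CD27− fraction could make infection appear to alter the starting repertoire.

Labs disagree about the risk. Software gating on CITE-seq surface protein counts can include some 30% non-naïve cells (memory cells among them), varying with disease, whereas scant evidence puts healthy sorted fractions near 95% unmutated. The reason is unknown.

I will sort conventionally, but since reanalysis with those markers proves nothing about identity, I will read enough of each V region to count mutations. Essentially unmutated IgM/IgD sequences enter the reference, and I will compare the excluded shares between groups. Tightening on CD20, CD21 and CD24 is worth considering only if this reveals contamination. That refinement is only computationally tested, leaves disease confounding, and would cost cells that I need for diversity.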